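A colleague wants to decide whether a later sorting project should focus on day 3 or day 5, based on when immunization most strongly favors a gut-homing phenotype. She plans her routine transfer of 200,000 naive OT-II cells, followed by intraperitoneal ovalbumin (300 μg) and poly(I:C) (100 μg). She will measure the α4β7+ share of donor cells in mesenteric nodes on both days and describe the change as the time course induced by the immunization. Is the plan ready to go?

The plan needs a 5,000-cell arm before it can support that choice. Her two time points respond differently to the number of cells transferred. On day 3, a 200,000-cell transfer gives a higher α4β7+ donor fraction in these nodes than a 5,000-cell transfer, whereas on day 5 the fractions are similar. The large transfer thus lifts one end of her time course, and she would attribute the whole resulting shape to the immunization.

She should revise the work as follows.

1. Assign recipients to either 200,000 or 5,000 cells from the same preparation. A 50,000-cell arm is no substitute, because it also shows the early rise.
2. Give all recipients the same immunization.
3. Harvest mesenteric nodes from both arms together on day 3. This is the essential comparison. Since she wants a time course, she should also harvest both on day 5, allowing for lower recovery from the small transfer.
4. Determine each mouse's α4β7+ percentage among donor cells, with common gates.
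5. For day 3, subtract the low-dose mean from the high-dose mean. Report the result in percentage points, with its confidence interval and both transfer sizes.
6. Plot the change from day 3 to day 5 separately for each arm.

Neither curve should be called the natural one, since it is not established which dose better resembles a natural response. Together, however, they show whether her preferred day depends on her transfer size.

If the same day comes out ahead in both arms, she can choose it for the sorting project. If day 3 leads only after 200,000 cells, she should describe that lead as specific to the large transfer, and sort on day 5 if she wants an α4β7+ fraction that holds across doses.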